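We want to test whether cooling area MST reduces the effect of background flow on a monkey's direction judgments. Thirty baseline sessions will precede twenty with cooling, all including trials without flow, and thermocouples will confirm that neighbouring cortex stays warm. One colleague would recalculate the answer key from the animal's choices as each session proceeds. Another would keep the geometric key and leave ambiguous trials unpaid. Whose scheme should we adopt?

Spread of cooling is the obvious criticism, and your thermocouples address it. Less obvious is that treatment comes late in a long course of reinforcement. Whatever the payoffs gradually teach gets credited to anything introduced afterwards.

A geometric key teaches the monkey to answer against the flow's influence, so the bias would decline by the cooling phase even if MST contributed nothing. Whether ambiguous trials pay never, always or by chance, the rest still reward that correction.

Adopt the first scheme. Fit the contexts simultaneously after each trial, anchoring the no-flow perceptual shift at zero so that a common decision bias can be told apart from each flow's shift. Make that shift the reward boundary, and omit the decision bias, which cooling might also alter. Take priors from previous sessions, but include cooling as a predictor and widen them when it begins, or they will pull the estimates toward baseline. Confirm that the baseline estimates show no downward trend before you cool.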